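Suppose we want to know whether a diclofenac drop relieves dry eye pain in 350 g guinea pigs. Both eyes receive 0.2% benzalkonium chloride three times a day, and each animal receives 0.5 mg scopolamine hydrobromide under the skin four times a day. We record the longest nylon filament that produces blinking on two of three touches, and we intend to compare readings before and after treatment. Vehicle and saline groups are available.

Longer filaments press more gently, so length rises with sensitivity. As rough bookkeeping, write L = N + H − I − A, where N is normal length, H is sensitization, I is sensation lost through injury, and A is analgesia.

The change after treatment is then ΔL = ΔH − ΔI − A. It isolates analgesia only when the other terms hold still.

Around day 10, corneas are damaged and almost unresponsive, probably because I dominates. By day 21, under identical dosing, ulcers and edema have mostly subsided and H dominates, giving about 50 mm against a normal 25–30 mm. Starting early thus adds a large rise that can swamp A.

It follows that baseline belongs near day 21. The crossover is unmapped and the evidence sparse, so verify healing, persistent dryness and sensitivity above saline controls before randomizing.

Withdrawing induction could also change H, so continue both agents while treating on days 22–35. Sensitivity still drifts upward, so estimate A as mean vehicle length minus mean treated length on the same day.

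Finally, I and A have the same sign. Attribute movement toward normal to analgesia only if slit-lamp examination shows no deterioration.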